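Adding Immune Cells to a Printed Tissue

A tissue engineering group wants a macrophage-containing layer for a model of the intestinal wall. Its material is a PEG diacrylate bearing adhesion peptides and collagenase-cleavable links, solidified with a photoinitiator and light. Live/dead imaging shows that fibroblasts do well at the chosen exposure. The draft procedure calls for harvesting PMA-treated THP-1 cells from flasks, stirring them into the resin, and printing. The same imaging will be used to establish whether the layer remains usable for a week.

The procedure should be reordered so that THP-1 cells enter the resin as suspension monocytes. Tolerance of encapsulation depends on cell state, and an exposure that spares fibroblasts or monocytes may still kill ready-made macrophages. Injury by free radicals is the leading, though unproven, explanation, and acrylate curing also proceeds through radicals.

1. Mix untreated monocytes into the resin at 5 million cells/mL and cure thin layers.
2. Differentiate them in place for 72 hours with 200 nM PMA in RPMI containing 10% serum. Leave some layers untreated.
3. Rinse at least twice and change to medium without PMA.
4. Determine the live fraction from confocal stacks on days 1, 3, and 7.
5. Digest spare layers in 300 U/mL collagenase at 37°C for up to 30 minutes. Stain CD11b, then fix, permeabilize, and stain CD68. Compare flow profiles with those of untreated layers and flask-differentiated macrophages.

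This default derives from a single soft thiol-ene gel, and experience elsewhere is inconsistent. Confirm that it transfers to diacrylate by printing a small batch in each order.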